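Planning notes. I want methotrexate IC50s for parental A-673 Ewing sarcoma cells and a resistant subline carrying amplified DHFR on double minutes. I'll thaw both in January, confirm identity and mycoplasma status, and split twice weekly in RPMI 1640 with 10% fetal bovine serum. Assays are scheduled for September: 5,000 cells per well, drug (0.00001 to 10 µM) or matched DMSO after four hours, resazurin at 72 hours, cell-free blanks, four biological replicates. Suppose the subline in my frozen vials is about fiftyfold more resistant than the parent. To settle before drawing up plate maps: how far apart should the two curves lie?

The extra DHFR copies sit on double minutes, and my medium contains no methotrexate. Double minutes lack centromeres and segregate unevenly, so without selection, cells carrying fewer tend to take over. Could enough be lost by September to matter? Eight months is about 70 splits, or roughly 150 to 200 doublings, and this kind of resistance can fade substantially within a few tens of doublings. The parent has no such amplification to lose, so the drift specifically narrows the gap.

The curves will therefore probably lie much closer than fiftyfold (1.7 logs), and may nearly overlap. Some resistance could persist if copies have integrated into a chromosome, but I can't count on that. Four replicates from the same aged culture would only repeat the underestimate.

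Revised plan: leave both lines frozen until two or three weeks before the assays. Recover the subline at its original selecting methotrexate concentration, remove the drug about a week before plating, and check DHFR copy number by qPCR. With that schedule, I can map plates for roughly fiftyfold separation.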